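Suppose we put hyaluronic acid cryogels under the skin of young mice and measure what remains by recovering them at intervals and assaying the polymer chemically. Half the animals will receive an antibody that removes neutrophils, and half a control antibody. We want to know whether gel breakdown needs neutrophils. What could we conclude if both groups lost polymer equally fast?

Depletion clears the circulation more thoroughly than it clears these implants. Expect something like one neutrophil in six to remain in the gel, whichever instrument measures the polymer. Equal loss therefore tells us only that this regimen leaves gel lifetime unchanged. Disable the phagocyte oxidative burst, and the same material barely degrades. The leftover neutrophils may provide enough oxidant, though macrophages could be the source instead.

So reserve some implants, with their surrounding tissue, for cell counts. Take both groups on day 1 and near the control half-life, and stain for Ly6G inside the cells, because depletion conceals it on their surface.

If neutrophils are there, run two further tests. Compare gp91phox-deficient mice with matched controls over two months. Then irradiate normal mice, restore their marrow, and watch breakdown begin about three weeks later as neutrophils return. Neither test names the cell, since macrophages share the oxidase and are also reduced by irradiation.

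When you need that name, delete gp91phox in each lineage separately and follow up whichever deletion slows polymer loss.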